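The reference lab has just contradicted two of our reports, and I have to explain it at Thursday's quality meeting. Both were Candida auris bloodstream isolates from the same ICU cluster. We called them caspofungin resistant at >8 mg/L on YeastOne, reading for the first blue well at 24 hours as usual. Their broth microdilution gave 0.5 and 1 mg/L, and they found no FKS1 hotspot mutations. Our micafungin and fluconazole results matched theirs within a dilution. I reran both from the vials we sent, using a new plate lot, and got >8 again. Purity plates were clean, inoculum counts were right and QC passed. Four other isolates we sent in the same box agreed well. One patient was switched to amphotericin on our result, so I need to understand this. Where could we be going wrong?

The likeliest cause is the colour endpoint. The dye reports metabolism, so inhibited C. auris can keep every caspofungin well pink, probably through paradoxical growth (the Eagle effect), whereas the reference method reads a 50% reduction in growth. This is isolate dependent, which explains why it repeated, why QC passed and why two probably related isolates were affected. Resistance from a mutation outside the hotspots is unlikely given their MICs.

Before Thursday, rerun both and inspect the caspofungin buttons with a magnifying mirror at 24 hours. Ignoring colour, record the lowest concentration with about 50% less growth than the control, even if growth rebounds higher up. A result around 0.5 to 1 mg/L would support this. Ask whether the reference lab saw the same, and check your "first blue well" rule against the current insert. If growth is full throughout, their result should still stand, and I'd report the discrepancy to the manufacturer.

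Call the treating team today and amend both reports. Provided micafungin tested susceptible, they can consider returning to an echinocandin, and should check renal function, potassium and magnesium after the amphotericin.

At the meeting, I'd present this as a probable method limitation that routine QC cannot detect. Propose suppressing caspofungin for C. auris, reporting micafungin or anidulafungin instead, and reviewing earlier caspofungin-resistant reports. Keep reading those two by colour, since reading them by growth can hide resistance. Refer isolates with persistent candidaemia or either MIC above 0.25 mg/L, a provisional screen for FKS1 mutants that the CDC breakpoint of 4 mg/L can miss. If you must report caspofungin, read all-pink rows by growth. That is subjective and off-label, so validate it first against reference MICs, using sequenced mutants and wild types.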